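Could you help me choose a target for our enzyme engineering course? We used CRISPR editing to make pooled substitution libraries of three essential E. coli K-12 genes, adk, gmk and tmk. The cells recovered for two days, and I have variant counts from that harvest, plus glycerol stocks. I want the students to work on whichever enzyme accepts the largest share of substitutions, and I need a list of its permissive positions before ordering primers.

Hold the order until you have grown the libraries further. Cells with lethal edits can outlast recovery, and they disappear at different rates for different genes. Your counts could favour whichever library clears slowest and make critical positions look permissive.

1. Check coverage using your synonymous edits. Expand the stocks overnight and sample generation zero.
2. Passage each library in triplicate at OD600 0.5 or below, transferring about 1,000 edited cells per variant.
3. Sequence at 5, 10 and 15 generations, summing log2(final OD/starting OD) across passages.
4. At comparable depth per variant, plot the fraction of edits below about ten reads. Choose one endpoint where all three curves have flattened, extending beyond 15 if necessary.
5. Rank the enzymes by substitutions present there divided by substitutions designed, and take your permissive positions from those same samples.

The early excess can reach several percentage points, enough to reorder close candidates, and no established factor corrects it. Favour positions whose variants hold steady over time, and rebuild any surprising active-site survivor before giving it to students.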